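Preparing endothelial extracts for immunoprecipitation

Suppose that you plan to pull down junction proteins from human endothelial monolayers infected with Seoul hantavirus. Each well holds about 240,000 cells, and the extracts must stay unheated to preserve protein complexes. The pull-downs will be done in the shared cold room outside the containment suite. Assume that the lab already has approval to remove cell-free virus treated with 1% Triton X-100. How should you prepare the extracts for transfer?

These samples contain infected cells, whereas the approval covers free virus. Triton X-100 at 1%, 8 M urea and even 1% SDS can pass against free hantavirus yet fail on infected monolayers, for reasons that remain unknown. The effect is known in Vero E6 cells with related hantaviruses, so treat it as a risk here.

1. Begin with 0.5% NP-40 substitute. Aspirate the medium and apply 100 µl for 30 minutes at room temperature. Although gentler than SDS, this leaves Tula, Andes and Hantaan viruses undetectable in Vero E6 monolayers.
2. Try the pull-down with uninfected cells, then fix the recipe. Your complexes may not tolerate this detergent, and a later change of buffer would need a new validation.
3. Treat your heaviest infected sample in triplicate with that exact recipe. This is the decisive step, because one sample type cannot certify another.
4. Include PBS-treated infected cells and processed uninfected extract spiked with a little virus. Both must grow virus, or a negative might only reflect handling losses or inhibition by detergent.
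5. Reduce the detergent about 25,000-fold through two rounds of 100-kDa ultrafiltration, so that the material can be cultured.
6. Put the retained material on about 240,000 fresh cells for 7–9 days and test the supernatant by immuno-plaque assay. Survivors multiply during this time, so score only pass or fail.
7. Passage the negatives to give scarce virus another chance to appear. Budget more than two weeks.
8. Reject the recipe if any treated replicate yields virus. Heating would spoil this assay, so choose another reagent and repeat the test.

Transfer extracts only after a pass and biosafety approval of that recipe. Until then, do the pull-downs inside the suite and handle them as infectious.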